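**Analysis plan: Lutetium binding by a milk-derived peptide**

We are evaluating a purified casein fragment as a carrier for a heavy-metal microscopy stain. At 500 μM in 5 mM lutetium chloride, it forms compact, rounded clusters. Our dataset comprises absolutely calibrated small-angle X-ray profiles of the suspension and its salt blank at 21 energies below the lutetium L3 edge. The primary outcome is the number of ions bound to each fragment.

Fit the clusters as spheres containing fragment·Luₓ, an independent LuCl₃ phase and water, and take x as the outcome. Salt concentrated within clusters survives blank subtraction, so a single-phase fit could exaggerate binding manyfold.

We will refine the nonresonant, cross and resonant terms together, setting lutetium density to xn₁ + n₂, where n₁ and n₂ count complex and salt units per volume. Scattering cannot fix this partition uniquely, and the salt phase remains an assumption. We will therefore vary plausible density and volume-fraction limits, deferring to washed-pellet metal and peptide assays if x is unstable.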